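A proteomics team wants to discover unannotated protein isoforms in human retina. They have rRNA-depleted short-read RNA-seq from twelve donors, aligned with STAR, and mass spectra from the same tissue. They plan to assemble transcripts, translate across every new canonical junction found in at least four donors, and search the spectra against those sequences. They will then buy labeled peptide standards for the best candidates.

**Why might the database contain peptides that no transcript encodes?**

STAR can align a mismatched, unspliced read by splitting it between nearby similar repeats. Intron-rich libraries supply many such reads. The invented introns can have canonical motifs and long overhangs, and they recur because donors share the repeats. Translating them adds false sequences that invite chance spectral matches and wasted standards.

**What should happen before translation?**

The team should run EASTR on each sample before assembly. It aligns 100-base windows around the two splice sites, then counts genomic hits for 30-base pieces of any matching sequence and for a hybrid of the joined exonic ends. Similar, multicopy flanks or a contiguously mapping hybrid point to an artifact. They should remove flagged alignments, screen the guide annotation, assemble and only then translate.

**How far can they trust the filtered set?**

They should confirm that removals are mostly unannotated, score poorly in SpliceAI and cost almost no reference transcripts. The screen has had little experimental validation, so flagged junctions are probable artifacts and survivors still need peptide evidence.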